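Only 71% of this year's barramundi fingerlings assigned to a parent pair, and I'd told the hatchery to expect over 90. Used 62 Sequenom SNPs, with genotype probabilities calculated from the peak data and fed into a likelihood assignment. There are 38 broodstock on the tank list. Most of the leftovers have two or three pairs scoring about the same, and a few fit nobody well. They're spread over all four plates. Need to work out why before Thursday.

Most likely the panel can't separate closely related broodstock, which would explain the ties. The few that fit nobody may have an unlisted parent. The spread over four plates argues against a plate failure. I'd check in this order.

1. Split the leftovers by call rate and peak intensity. If they look as good as the assigned fish, concentrate on the broodstock and panel. If they're weaker, go to step 3 first.

2. See whether the same broodstock keep tying. One fixed parent with interchangeable mates suggests siblings, a duplicated sample or a poorly typed parent, so check relatedness and missing data across all 38. Then simulate offspring from their actual genotypes, with realistic errors and gaps, and assign them at your threshold. A result near 71% means the panel is the limit. Restricting pairs to fish that shared a spawning tank may break ties.

3. Check the genotype probabilities. Weak peaks give vague probabilities, and uncorrected background makes weak homozygotes look heterozygous, producing both ties and poor fits. Rerun using confident hard calls and a 1% error rate, dropping SNPs that often mismatch in assigned families. If assignment improves, recalibrate the peak model. If homozygotes smear toward the middle, try subtracting each peak's exported area uncertainty from its area before calculating proportions, and check that the clusters tighten. Keep the error rate, or one conflicting SNP can exclude a true parent. Retype weak broodstock first, since each affects whole families.

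4. Assign the poor fits to single parents. One strong parent with no mate suggests a missing or wrongly excluded fish. Barramundi change from male to female, so rerun without recorded sexes if you used them. If neither parent appears, ask about transfers and mixing at grading. COLONY can group these fish into sibships and infer unsampled parents.

For Thursday, give the hatchery the confident pairs, the fish with one certain parent, and the unresolved fish separately. If the ties are between full sibling broodstock, you can still report the family line. If the panel is the limit, the lasting fix is another multiplex chosen to separate those broodstock, run on them and the unresolved fingerlings.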